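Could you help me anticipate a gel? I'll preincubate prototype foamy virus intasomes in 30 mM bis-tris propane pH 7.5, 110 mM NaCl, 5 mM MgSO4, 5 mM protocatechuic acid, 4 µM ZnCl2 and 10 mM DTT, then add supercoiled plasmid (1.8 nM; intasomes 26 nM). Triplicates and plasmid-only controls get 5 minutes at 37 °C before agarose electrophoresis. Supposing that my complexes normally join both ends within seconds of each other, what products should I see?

I'll follow the plasmid, assuming the intasomes carry the usual short viral DNA oligonucleotides. Joining one viral end nicks it, releasing the supercoils to give a tagged circle. Joining the second end to the opposite strand, four base pairs away, gives a linear molecule with viral DNA at each end. If those steps are seconds apart, very little should be caught between them after 300 seconds.

Could protocatechuic acid alter that? Its catechol and carboxylate groups can bind metals, and integrase needs magnesium. At pH 7.5, however, the catechol is largely protonated and magnesium binding is weak, so most of the 5 mM should remain available. To make half-site circles dominate, it would have to stretch the interval from seconds to minutes, roughly a hundredfold, or stall the second step. I see no good reason to expect that, and a modest slowing would be invisible here.

Next I wonder whether the linear product survives. There are about fourteen intasomes per plasmid, so a second integration could cut it into two pieces of variable length. Each intasome acts only once, not all will be active, and supercoiled DNA is the preferred target, so I expect some smearing, with its extent depending on the preparation. Finally, integrase holds its product tightly, so I'd use the usual SDS and proteinase K stop, with EDTA, to let that DNA run at its true size.

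I expect the main discrete product to be linear DNA, running at plasmid length plus the two short viral DNAs, with a corresponding loss of supercoiled plasmid. There should be only a faint increase at the open-circle position from half-site events, some smear below the linear band from repeated integration, and unused viral DNA near the bottom. The plasmid-only controls should remain mostly supercoiled, with their usual nicked background.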